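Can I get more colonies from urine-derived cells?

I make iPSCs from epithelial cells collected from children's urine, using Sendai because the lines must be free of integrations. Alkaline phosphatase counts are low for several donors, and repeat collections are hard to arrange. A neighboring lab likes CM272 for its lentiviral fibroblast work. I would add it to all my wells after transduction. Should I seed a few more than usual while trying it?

Leave CM272 out of your Sendai wells, or change to episomal plasmids and give it after transfection. Both routes can provide integration-free lines.

In fibroblasts, adding this drug after Sendai can mean no colonies whatsoever. It turns on type I interferon response genes, and the likely consequence is that the vector can no longer replicate its RNA and supply the factors. Your neighbors benefit because their integrated vector keeps expressing. Seeding more wells would just expose more scarce cells to the same risk.

The evidence is narrow, the interferon explanation is unproven, and carrying it over to urinary cells is a precaution. To check, treat an expendable culture with 200 nM for 48 hours and measure OAS1, MX1 and MX2 against vehicle. If they rise, assume the combination may yield nothing. Limit it to about three wells per arm, and monitor vector RNA and viability through the first week.

Meanwhile, calculate production needs from your untreated counts. If you choose plasmids, find a dose that lowers H3K9me2 relative to total H3 without slowing your cells.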